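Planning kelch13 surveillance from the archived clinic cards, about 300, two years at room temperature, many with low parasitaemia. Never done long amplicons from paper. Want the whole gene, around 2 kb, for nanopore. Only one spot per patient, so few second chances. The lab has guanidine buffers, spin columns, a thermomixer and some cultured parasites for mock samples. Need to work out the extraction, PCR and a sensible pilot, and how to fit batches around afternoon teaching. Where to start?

I'd start with a pilot comparing the full 2.2 kb gene against three or four overlapping amplicons of 600 to 800 bp. After two years at room temperature, fragmentation will probably make the shorter ones my main method.

First I'd spot cultured parasites in whole blood at 10,000, 1,000, 100 and 10 per µL, in triplicate with blanks. Fresh mocks will flatter the method, so I'd follow with about a dozen expendable archive cards.

For extraction, I'd take two or three 3 mm punches and keep the rest. I'd pilot two lyses, both shaking. One is an hour with proteinase K at 56°C, then guanidine buffer and ethanol. The other is two hours at 65°C in 3 M guanidine thiocyanate, 16.7% isopropanol, 2% Triton X-100, 10 mM EDTA, 0.5% mercaptoethanol and 5 mM Tris, pH 6.0 to 6.5. Both get column washes and a warm 50 µL elution. A short parasite qPCR ranks the extracts, and kelch13 amplification decides the method.

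For PCR, I'd use published primers, a proofreading polymerase tolerant of AT-rich DNA and 5 µL of template, keeping overlapping amplicons in separate pools. Weak samples get nested PCR, about 25 then 30 cycles, with blanks throughout. Failures fall back to the propeller region alone, where the validated resistance mutations lie, or to selective whole genome amplification. I'd confirm new variants by independent PCR.

Around teaching, I'd punch after class, leave the punches dry, lyse and run columns next morning and leave PCR cycling through the afternoon. Avoid overnight lysis in hot guanidine, which can lose scarce parasite DNA even as human DNA recovery improves. Overnight proteinase K may be fine, but check it against one hour on low-density mocks first. Batches of 22 plus a low-density positive and a blank make 14 runs.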